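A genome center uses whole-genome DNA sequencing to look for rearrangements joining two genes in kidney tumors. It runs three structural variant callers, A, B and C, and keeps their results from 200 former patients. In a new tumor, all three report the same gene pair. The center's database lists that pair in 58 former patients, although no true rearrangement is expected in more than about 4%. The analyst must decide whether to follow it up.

Question 1. Does a frequency of 29% establish that the pair is an artifact?

No. The total hides which programs contributed. With DNA as with RNA, one error-prone caller can report a pair in many patients who lack it, making a real event elsewhere look like background.

Question 2. What should the analyst calculate instead?

She should first require two callers to agree, which the new tumor satisfies. She should then count former patients with two supporting callers in one sample and divide by 200. A starting cutoff of 10% applies to this figure. She also needs separate frequencies for A, B and C. Because this remedy is largely inferred, she should check that confirmed rearrangements pass when their carriers are omitted from the database.

Question 3. Suppose C alone accounts for 56 patients, and all three callers agree in the other two. What follows?

Consensus frequency is 2/200, or 1%. C's vote is discounted, but A and B still support the new finding, so it merits breakpoint inspection and confirmation. Had callers agreed in most of the 58, a shared artifact would be the likelier explanation.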